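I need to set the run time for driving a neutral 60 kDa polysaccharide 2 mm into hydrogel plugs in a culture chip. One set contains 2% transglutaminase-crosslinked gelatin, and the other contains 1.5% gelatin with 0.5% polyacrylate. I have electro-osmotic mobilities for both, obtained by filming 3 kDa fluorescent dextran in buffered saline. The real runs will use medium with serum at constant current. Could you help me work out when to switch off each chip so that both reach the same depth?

Measure mobility near 60 kDa before setting either timer. Even at 2% polymer, a neutral tracer's mobility can depend on its size, and polyacrylate can reverse the trend. For recipes like yours, allow for a large molecule moving about half as fast as a small one in gelatin, yet about half again as fast in the blend. Your present numbers could leave one front short and send the other too far, giving depths that differ roughly threefold.

1. Prepare at least three channels per gel for each of 3, 10 and 70 kDa dextran. The largest stands in for your polysaccharide.
2. Equilibrate them in your serum-containing medium, since serum can cut mobility in gelatin by over a third.
3. Measure each gel's resistance R and calculate the field as E = IR/L, where I is current and L is channel length. Polyacrylate lowers resistance, so equal currents give unequal fields.
4. Follow each front with the field on, then for the same time with it off to estimate diffusion. Calculate μ = (v_on − v_off)/E.
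5. Plot μ against size for each gel, and calculate S = μ_70/μ_3. The blend's advantage for large cargo is its small-tracer advantage multiplied by S_blend/S_gelatin. A single ratio serves only if the S values agree within error.
6. Estimate each run time as t = d/(μ_70 × E), with d = 2 mm and consistent units. Diffusion will broaden the front as it travels.
7. Recheck resistance during long runs, because a rise may mean polyacrylate is escaping.

If the largest dextran runs fastest, test it for residual charge, but be prepared for the effect to be real. The evidence for these trends is limited and laboratories disagree, so confirm the depth in each gel with your labeled polysaccharide before fixing the schedule.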